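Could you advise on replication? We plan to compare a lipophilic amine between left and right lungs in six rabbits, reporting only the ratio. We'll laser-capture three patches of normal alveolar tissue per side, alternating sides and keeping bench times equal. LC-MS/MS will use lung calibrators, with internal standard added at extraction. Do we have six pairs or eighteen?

Collection order would be the common worry, but alternating sides deals with it. Your standard does enter after dissection, leaving earlier losses unseen. That distorts a ratio when the materials compared lose different proportions. Lesions and lung can even trade places, probably through unequal degradation or extraction, which is why that comparison needs same-animal homogenates.

Both halves of your ratio, however, are normal alveolar tissue, identically handled. There is no second tissue type to bring a different recovery, so the shared factor cancels, and you aren't claiming absolute concentrations.

Go ahead without homogenates. You have six pairs: average the three patches on each side, calculate one left-to-right ratio per rabbit, and report their geometric mean with its confidence interval.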